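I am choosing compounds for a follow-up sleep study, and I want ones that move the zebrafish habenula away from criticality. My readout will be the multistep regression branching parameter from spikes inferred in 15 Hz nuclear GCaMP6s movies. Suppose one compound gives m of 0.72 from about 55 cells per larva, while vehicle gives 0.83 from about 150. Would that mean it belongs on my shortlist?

That result alone would not qualify it. Habenular estimates of m decline as cells are left out, so the smaller yield could produce a gap in that direction. Refit each larva on repeated random subsets of several sizes and plot the averages. If they are flat between 55 and 150 cells, trust the all-cell comparison. If they are still climbing, treat m as a possible lower bound and first try comparing both groups at about 50 cells, reporting this alongside the original. Matching may leave some bias, so shortlist the compound if its effect persists there and at other shared counts.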